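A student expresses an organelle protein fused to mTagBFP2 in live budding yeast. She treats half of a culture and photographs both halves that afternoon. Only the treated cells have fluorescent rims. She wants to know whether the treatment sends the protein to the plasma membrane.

1. What would most people try first?

They would check an untagged strain and a membrane marker, which only exclude autofluorescence and confirm the rim's position.

2. Why could she still be misled?

Many mTagBFP2 fusions show spurious surface signal in some experiments but not others, which can mimic a treatment effect.

3. What would justify her claim?

She should change only the tag to GFP and compare both versions, with and without treatment, on at least three days. Rims must reproducibly follow treatment with GFP too.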